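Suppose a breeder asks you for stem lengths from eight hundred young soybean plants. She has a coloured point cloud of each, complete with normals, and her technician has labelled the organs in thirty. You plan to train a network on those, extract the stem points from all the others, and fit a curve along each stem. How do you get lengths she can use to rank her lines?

Thirty labelled plants is few enough to memorise, and missed stems will corrupt your lengths. Realistic coordinate noise may barely help. Noise that smears organs beyond recognition can help substantially, probably by shifting attention to colour and normals.

So compute normals first, then give each training coordinate a new, unclipped Gaussian kick at every load. Leave everything else alone. Try standard deviations of 0, 2, 4, 8 and 12 percent of height, continuing until validation stem F1 plateaus. The evidence is slim, so confirm on fresh plants. Then measure lengths on the clean clouds.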